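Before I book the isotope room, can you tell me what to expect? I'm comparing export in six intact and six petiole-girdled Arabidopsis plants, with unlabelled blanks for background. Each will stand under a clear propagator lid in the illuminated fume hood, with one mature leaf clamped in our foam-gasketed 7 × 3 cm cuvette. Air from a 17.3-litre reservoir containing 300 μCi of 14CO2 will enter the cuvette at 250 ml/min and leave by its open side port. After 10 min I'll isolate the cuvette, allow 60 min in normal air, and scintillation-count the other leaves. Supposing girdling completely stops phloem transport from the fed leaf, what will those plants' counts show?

Your cuvette is a flow-through system, so whatever the leaf doesn't fix leaves by the side port. Ten minutes at 250 ml/min is 2.5 litres, about a seventh of the reservoir, or roughly 40 μCi. One Arabidopsis leaf will take only a small part of that. The rest empties under the propagator lid, which shields it from the hood's draught and holds it around an illuminated rosette.

Would the other leaves fix enough to matter? Just 1% of that exhaust is nearly a million dpm, and they could easily take more, especially if the lid stays on for the chase.

So your girdled plants will count far above the blanks even with the phloem completely blocked, possibly approaching the intact ones. It would look like failed girdling, and the intact plants' counts would be inflated too.

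Before booking, pipe the outlet to a soda-lime trap outside the lid, leak-test the gasket, and ventilate the rosette with clean air. Stand an unfed plant alongside during labelling to measure any remaining airborne uptake.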